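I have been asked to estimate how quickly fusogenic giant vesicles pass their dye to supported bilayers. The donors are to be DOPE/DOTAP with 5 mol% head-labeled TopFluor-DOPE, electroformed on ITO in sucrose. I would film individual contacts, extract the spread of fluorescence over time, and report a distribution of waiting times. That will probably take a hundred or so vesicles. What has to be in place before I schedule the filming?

Every waiting time needs a donor that sinks to the bilayer, so vesicle supply comes first. If I reuse the DOPC protocol, I will have no donors. Plasma cleaning plus a stronger, faster field would give me only a few nonsedimenting multivesicular objects, and an empty movie would tell me nothing about fusion.

So I need to swell at 3 ± 1 °C from the outset. I'll coat nitrogen-plasma-cleaned ITO with 15 µL of roughly 1 mg/mL lipid, pull vacuum for 15 minutes, and fill a chamber spaced at 1 mm with 150 mM sucrose. It then gets three cold hours, with frequency and amplitude above the DOPC values.

To assess supply, I'll settle an aliquot in osmotically matched glucose for 30 minutes at 20 °C, on glass given 10 minutes of 1 mg/mL avidin. Bright rings and motionless outlines are expected, so those vesicles count.

I'll work the amplitude upward between batches, and book room-temperature filming once a batch provides enough donors.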